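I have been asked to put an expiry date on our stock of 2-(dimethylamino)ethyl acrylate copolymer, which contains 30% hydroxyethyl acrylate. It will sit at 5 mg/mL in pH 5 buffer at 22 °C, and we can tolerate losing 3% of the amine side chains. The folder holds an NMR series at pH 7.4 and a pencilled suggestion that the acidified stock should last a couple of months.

These esters sit among amino groups, and their hydrolysis does not track bulk hydroxide. The pencilled estimate presumably assumes a 250-fold slowdown, but I should expect roughly sevenfold initially and twentyfold later. My small allowance makes the fast opening phase decisive. Taking 0.016 per day as a provisional initial rate at pH 5, I get −ln(0.97)/0.016, or just under two days, and less if some ester has already gone. Before promising longer, I will run NMR at pH 5, several times on day one and daily for a week, and fit the early and late rates separately.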